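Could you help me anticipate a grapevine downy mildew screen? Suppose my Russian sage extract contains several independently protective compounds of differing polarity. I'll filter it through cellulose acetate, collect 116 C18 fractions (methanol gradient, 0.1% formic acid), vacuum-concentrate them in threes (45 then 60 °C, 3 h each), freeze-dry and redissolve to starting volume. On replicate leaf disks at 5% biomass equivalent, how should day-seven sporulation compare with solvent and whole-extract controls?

Expect several separate pools, or short runs of neighbouring pools, to sporulate clearly less than the solvent control, with most of the rest looking like solvent. The whole extract should protect strongly. The best pools may approach it, while others will give partial protection.

C18 separates mainly by hydrophobicity, so your protective compounds will emerge at different points in the gradient. Each works independently, so separating them does not abolish their activity. Combining 116 fractions in threes gives about 39 pools, and restoring the starting volume puts each compound near its original concentration, less handling losses and any splitting between adjacent pools.

Could the processing strip out the activity? Cellulose acetate can adsorb some hydrophobic material, and warm drying can remove volatiles or degrade some oxidation-sensitive phenolics. For the screen to go blank, though, several chemically different compounds would all have to fall below their effective concentrations. That is unlikely with these routine conditions. The acid is dilute, vacuum limits oxygen, and evaporation keeps samples below the set temperature while solvent remains. Methanol and formic acid are largely removed before the disks are treated. Partial losses might weaken an individual pool, but should leave the overall pattern intact.

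On day seven, plot sporulating area relative to the solvent control against elution order. You should see a high baseline interrupted by several dips, and those dips mark the pools to take forward for identification.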